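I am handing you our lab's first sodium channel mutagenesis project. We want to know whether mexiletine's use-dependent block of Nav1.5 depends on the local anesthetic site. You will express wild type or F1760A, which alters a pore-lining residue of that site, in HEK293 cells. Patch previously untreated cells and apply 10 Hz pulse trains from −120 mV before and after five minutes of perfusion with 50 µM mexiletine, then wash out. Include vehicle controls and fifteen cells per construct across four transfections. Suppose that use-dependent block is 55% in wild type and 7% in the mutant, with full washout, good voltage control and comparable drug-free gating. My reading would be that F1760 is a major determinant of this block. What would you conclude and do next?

A fall from 55% to 7% is large, so the question is whether anything other than a weakened drug interaction could produce it. Pulse trains reveal block because channels bind drug while open or inactivated and fail to release it all between pulses. A mutant that inactivated less or recovered faster could therefore escape block with its binding site intact. That would be my main concern, but drug-free gating is comparable, and holding at −120 mV should leave both constructs almost fully available.

Could the mutant already be so blocked at rest that the train adds little? That would require a large gain in resting affinity, which is the opposite of what I know about replacing this aromatic residue. It would also be obvious in the first pulses of the recordings you are already making before and after drug, so it calls for no new experiment.

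Mexiletine has to reach its site from inside the pore or through the membrane. It is a small, membrane-permeant amine, and the strong wild-type response shows that five minutes delivers enough. I also know that prolonged exposure can increase surface expression of some Nav1.5 mutants, but these cells are untreated and the application is brief, so that does not apply.

What about the recordings themselves? Rundown or a drifting inactivation curve can imitate block, but vehicle controls and full washout argue against both. Good voltage control removes the worry that different current sizes distort the comparison, and four transfections make one odd batch unlikely.

Finally, the mutation might let drug leave faster between pulses instead of removing a direct contact. Either way, the residue would determine use-dependent block, which is all you are claiming. The remaining 7% need not imply another site, since a weakened one could account for it.

I would confidently conclude that F1760 is a major determinant of mexiletine's use-dependent block under these conditions, supporting dependence on the local anesthetic site. I would carry out the project as written and report that result.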